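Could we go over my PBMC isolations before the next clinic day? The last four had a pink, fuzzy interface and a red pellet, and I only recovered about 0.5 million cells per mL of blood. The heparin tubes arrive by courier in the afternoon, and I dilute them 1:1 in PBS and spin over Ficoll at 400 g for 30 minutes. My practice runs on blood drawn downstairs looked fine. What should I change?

Your technique works on fresh blood, so I'd blame transit time or temperature. Aged or chilled blood separates poorly, leaving red cells and granulocytes at the interface.

Check the draw times, request insulated transport at 18 to 22°C without ice packs, and aim to spin within eight hours of collection. Let cold tubes reach room temperature, keep the Ficoll and centrifuge there too, and leave the brake off.

To confirm, split a downstairs draw, processing half immediately and sending half with the courier and a temperature logger.

If delays are unavoidable, try CPT tubes spun at the clinic. A red pellet under the Ficoll is normal. If the washed pellet is red, three to five minutes in ACK will clear it, though it won't restore yield.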